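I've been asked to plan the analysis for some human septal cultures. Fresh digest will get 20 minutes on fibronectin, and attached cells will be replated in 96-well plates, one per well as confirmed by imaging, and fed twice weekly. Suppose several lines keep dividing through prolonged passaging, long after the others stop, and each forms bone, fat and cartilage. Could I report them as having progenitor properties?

The first step captures cells by a trait that isn't exclusive to progenitors, and a label resting on such a trait gets applied to bystanders too. Around half of a septal digest can attach, and later resemble unattached and unsorted cells in markers and growth. With findings mixed between labs, I'd have to compare those three populations before making any claim about the bulk fraction.

But would my label rest on attachment? Each line starts from one verified cell and is judged by what its descendants do. Bystanders on the fibronectin can't lend a clone sustained proliferation, and the three lineages can't come from three different founders. This is the standard functional evidence. If the lines behave as supposed, I'll report them as multipotent clones with progenitor properties, giving the doublings and differentiation results for each.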